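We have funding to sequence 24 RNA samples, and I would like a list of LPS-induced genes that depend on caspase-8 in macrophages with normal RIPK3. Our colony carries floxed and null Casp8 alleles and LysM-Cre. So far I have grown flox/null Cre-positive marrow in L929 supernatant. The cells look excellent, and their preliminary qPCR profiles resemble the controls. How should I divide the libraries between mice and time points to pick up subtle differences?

Hold the sequencing until you have checked deletion by PCR and immunoblot. When one excision removes caspase-8, progenitors may die early, leaving healthy macrophages that escaped Cre. Extra libraries cannot fix that.

Grow Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF instead. Leave out necrostatin-1 and Ripk3 deletion, which would mask much of the phenotype. The timing explanation is unproven and success varies between labs, so pilot yield and deletion first. Then sequence four mutants and four Cre-negative flox/flox littermates at 0, 3 and 6 hours.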